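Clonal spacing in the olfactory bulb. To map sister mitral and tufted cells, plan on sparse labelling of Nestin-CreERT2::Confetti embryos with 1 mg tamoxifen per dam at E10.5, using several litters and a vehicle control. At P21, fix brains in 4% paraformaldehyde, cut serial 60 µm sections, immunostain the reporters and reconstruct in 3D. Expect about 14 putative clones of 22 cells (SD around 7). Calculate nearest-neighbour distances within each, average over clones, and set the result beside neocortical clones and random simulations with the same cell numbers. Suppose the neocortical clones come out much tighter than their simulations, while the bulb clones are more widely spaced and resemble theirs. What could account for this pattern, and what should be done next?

Nearest-neighbour distance falls as cell number rises, so unequal clone sizes could affect the average. Within a fixed volume it scales roughly with the inverse cube root of the count, putting clones of 15 and 29 cells about 14% above and 9% below a clone of 22. In a sheet, the figures are about 21% and 13%. These shifts are modest, and simulations with matching counts carry the same dependence, so clone size cannot explain the contrast.

Merging unrelated cells of the same colour could also mimic dispersal. However, two or three merged compact clones would still give short distances, because each cell would retain nearby sisters. Random-looking spacing would require many independent, very small clones, which is unlikely with sparse induction and a clean vehicle control.

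The likeliest explanation is therefore a real difference in migration. Neocortical excitatory sisters climb along shared radial glia and stay in columns, whereas mitral and tufted cells also move tangentially and mix with other lineages as the bulb expands. Sisters born at different times can separate further.

The next step is to compare each clone with its own simulated distribution, confined to the mitral and external plexiform layers, and then ask whether scattered sisters share input. Tracing their apical dendrites to glomeruli will test this, since random soma spacing alone does not establish random connectivity. Because these dendrites usually enter a nearby glomerulus, sisters will most likely innervate different ones.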